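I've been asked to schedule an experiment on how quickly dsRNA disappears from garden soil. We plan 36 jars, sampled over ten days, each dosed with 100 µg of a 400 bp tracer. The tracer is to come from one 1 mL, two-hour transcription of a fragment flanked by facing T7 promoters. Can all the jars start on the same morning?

That depends on having 3.6 mg, from a template that carries two-way traffic. Enzymes heading at each other along one molecule probably hinder each other and complete fewer products. My two sets of polymerases would be doing that, and this layout gives around 0.7 mg/mL. That doses seven jars. Staggering the rest would tangle soil storage time with RNA batch.

So cloning goes on the calendar first. Promoters facing outward, each with its own target copy, give three- to sevenfold more in vitro. I'll use direct repeats, a 225 bp spacer between promoters, and three terminators at each outer end, then linearize in the backbone. DNase and RNase T1 come before cleanup, since trimmed terminator products show fewer apparent multimers than run-off products. Even 4 mg/mL leaves little margin, so I'll book the jars once a pilot gives me the full-length yield.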